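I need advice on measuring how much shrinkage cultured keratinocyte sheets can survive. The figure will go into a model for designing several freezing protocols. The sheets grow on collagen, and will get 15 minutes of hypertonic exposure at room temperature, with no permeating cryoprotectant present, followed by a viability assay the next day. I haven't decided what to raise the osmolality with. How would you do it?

Cryoprotectant toxicity is the usual worry, but your test solutions contain none of those permeating agents.

The open choice matters more, since you can't draw water out osmotically without adding something. A tool for imposing stress can bring effects of its own, and a single tool gives no way to see them. Your model would inherit those effects as a volume limit, too strict or too generous for other solutions.

Sugar seems the clean option, yet in endothelial monolayers sucrose can be more damaging than NaCl at the same nominal osmolality. Findings differ among labs, and for keratinocytes this is only a suspicion. To settle it, prepare both solutes in one isotonic buffer containing calcium and magnesium, from 500 to 4000 mOsm/kg, and check them by osmometry. Expose sheets in parallel, with identically washed isotonic controls. Choose an osmolality that both series tolerate, and divide isotonic osmolality by it to get your minimum relative osmotically active volume.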